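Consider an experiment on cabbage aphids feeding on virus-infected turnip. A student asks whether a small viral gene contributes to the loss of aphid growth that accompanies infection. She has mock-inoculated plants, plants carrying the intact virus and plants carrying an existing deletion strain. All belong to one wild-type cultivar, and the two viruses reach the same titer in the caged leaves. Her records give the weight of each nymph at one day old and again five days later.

The standard analysis compares growth under the two viruses, and its weakness is that weight cannot distinguish reduced feeding from poisoning. This matters when a silencing-deficient host is used to bring a weak deletion strain up to full titer. The host mutation can itself alter why aphids grow badly, so feeding recordings and recovery tests are then needed to see which treatment resembles normal infection.

Here the titers already match in wild-type turnip. No host mutation has been introduced, and the question concerns net growth, so the standard analysis is appropriate.

Calculate each nymph's relative growth rate as (ln final weight − ln initial weight)/5. Average the nymphs that shared a plant, and compare the three treatments by analysis of variance with plants as replicates. Confirm that intact virus lowers growth relative to mock, then estimate the difference between the viruses with a confidence interval. Faster growth with the deletion strain means that the gene contributes to the loss. A narrow interval around zero means that it has little net effect on growth under these conditions.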